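When two co-assembling monomers carry different dyes, their apparent mixing can depend on which monomer carries which dye. In fibers of cationic C16 peptide amphiphiles in water, imaged by total internal reflection fluorescence microscopy, swapping Cy3 and Cy5 changes both the mean and the distribution of the cross-correlation between channels. This happens even with only 5 mol% of each monomer labeled, at the C-terminus, far from the β-sheet segment. Fixing one dye assignment and ranking pairs by mean correlation therefore cannot be assumed to cancel label bias. One possible reason is that the dyes perturb each monomer's assembly differently, although optical effects or variation between preparations could also explain the shift. Correlation also varies widely among fibers, so removing dye bias might not rescue the ranking.

1. Treat a correlation as a property of the labeled sample and its measurement. Imaging more fibers reduces random error but leaves any bias intact. Averaging both assignments cancels bias only if the two biases are equal and opposite.

2. Before ranking from images, image each pair in both assignments, with several independent preparations handled side by side. Assignment matters if the preparation means differ clearly more between assignments than among repeats of the same assignment.

3. For a workable qualitative ranking, use unlabeled monomers, mixed before assembly, and start with circular dichroism (CD). Measure fully assembled mixtures near 220 nm across compositions at a fixed total concentration (40 µM works). Compare each signal with the composition-weighted sum of the pure fibers' signals. A clear deviation suggests mixing. Additivity is consistent with segregation, including segments within shared fibers, but says little if the pure signals are similar.

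4. Add hydrogen/deuterium exchange, which can distinguish pairs that CD leaves tied. Dilute concentrated equimolar co-assemblies and pure fibers into D2O (100-fold from 4 mM works), making sure that fibers persist. Follow each monomer's fully deuterated fraction by mass spectrometry from minutes to days, which requires distinguishable masses. If the two monomers' kinetics converge relative to their pure fibers, that suggests mixing. Among segregated pairs sharing a fast-exchanging monomer, greater slowing of that monomer suggests less segregation. These readings are inferences whose accuracy against samples of known mixing isn't established.

No general size or direction is established for the swap effect, nor is its reach across monomer pairs, dyes, loadings or monomer families, so none can be presumed safe. Imaging remains useful for seeing whether monomers share fibers, sort into separate fibers or form large blocks. By default, use images for those coarse questions, and rank mixing qualitatively with CD and exchange on unlabeled samples.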